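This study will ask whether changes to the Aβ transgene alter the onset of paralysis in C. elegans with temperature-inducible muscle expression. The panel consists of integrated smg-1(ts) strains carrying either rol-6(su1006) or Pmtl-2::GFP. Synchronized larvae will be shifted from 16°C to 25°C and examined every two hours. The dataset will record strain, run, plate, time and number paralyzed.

Every primary contrast will pair a test strain with a concurrently assayed wild-type Aβ strain of identical marker and smg-1 background. We will not pool controls across markers. Rollers are expected to reach paralysis later than GFP strains bearing the same construct, so pooling would flatter Roller test strains and penalize GFP ones.

T50 will be the time at which the unparalyzed fraction reaches 0.5. The effect will be T50(test) minus T50(matched reference), computed per run and summarized over at least three runs. Each run will include three populations and more than 100 animals per genotype. Strains lacking a matched reference will receive no effect estimate.

Because the marker difference has limited supporting evidence and no established cause, we will report T50(Roller) minus T50(GFP) for wild-type Aβ descriptively and make no adjustment with it.

Before interpreting a delay as protection, we will compare loading-normalized, whole-lane Aβ immunoblot signals at about 24 hours. Where independent strains permit, key effects must agree in direction under both markers.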